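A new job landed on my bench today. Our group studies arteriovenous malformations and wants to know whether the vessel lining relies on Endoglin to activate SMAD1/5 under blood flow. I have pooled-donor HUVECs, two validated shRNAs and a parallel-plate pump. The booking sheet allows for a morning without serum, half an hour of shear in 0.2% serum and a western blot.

Above all, I must keep the main slides unstarved in 20% serum, static controls included. Serum carries roughly 0.5–15 ng/mL BMP9, so 0.2% leaves 1–30 pg/mL, below the receptor ALK1's half-maximal point near 50 pg/mL. Such scarcity can make Endoglin's help in capturing ligand look essential. I will compare knockdown with control at 30 minutes and 24 hours. In rich medium, I expect no early deficit and higher pSMAD1/5 later, which a short run would miss. Only a deficit that survives there would support a requirement, pending confirmation in vessels.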